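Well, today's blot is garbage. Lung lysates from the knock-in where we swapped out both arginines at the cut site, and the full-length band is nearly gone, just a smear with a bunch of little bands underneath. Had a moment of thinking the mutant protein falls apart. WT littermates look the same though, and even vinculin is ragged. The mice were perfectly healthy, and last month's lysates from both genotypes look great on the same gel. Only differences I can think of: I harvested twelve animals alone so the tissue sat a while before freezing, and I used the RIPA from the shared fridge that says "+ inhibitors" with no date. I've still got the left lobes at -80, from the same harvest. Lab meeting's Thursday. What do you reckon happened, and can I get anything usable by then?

That's almost certainly proteolysis during harvest or lysis, since WT and vinculin suffered too, and last month's samples clear the gel and antibodies. My first bet is the RIPA, because lung is rich in proteases and inhibitors fade in solution (PMSF within hours). The wait before freezing is the other candidate, and would affect your left lobes too, but you have a decent chance by Thursday.

- Today, chip a piece off one early and one late lobe per genotype on dry ice, keeping the rest frozen.
- Homogenize from frozen in fresh, cold RIPA with newly added inhibitor cocktail, 1 mM PMSF and 5 mM EDTA, at about 20 µL per mg. Spin cold and heat in sample buffer promptly.
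- Pulverize a second frozen piece straight into hot 2% SDS buffer, heat at 95°C for five minutes and shear the DNA.
- Run both beside last month's lysate, checking Ponceau and vinculin first.

If both preps are clean, blame the old buffer and process the rest. If only SDS works, use that. If only the early animals look good, it was the delay, so use those.

If everything is ragged, show last month's blot on Thursday and reharvest, freezing each lung before starting the next mouse. Don't interpret fragments from degraded samples, as they can mimic cleavage.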